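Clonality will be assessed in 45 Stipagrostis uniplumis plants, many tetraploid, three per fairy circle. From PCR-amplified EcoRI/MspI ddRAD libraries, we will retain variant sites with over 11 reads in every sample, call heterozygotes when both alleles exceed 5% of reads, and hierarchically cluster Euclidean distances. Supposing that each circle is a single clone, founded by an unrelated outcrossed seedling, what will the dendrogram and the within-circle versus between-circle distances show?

I need to set the false differences between clonemates beside the real differences between founders. For unrelated outcrossed seedlings, I'd roughly expect different calls at 25–40% of variable sites, even with tetraploid dosages collapsed into one heterozygous class.

My first concern is the 5% threshold, because at 12–19 reads a single wrong read makes a heterozygote. If errors to the particular alternative base occur at roughly 0.1%, that miscalls 1–2% of shallow homozygous sites. From 20 reads upwards at least two wrong reads are needed, and the rate falls sharply. Since every retained site must pass the depth filter in all 45 plants, most calls should be well above the minimum. PCR duplicates can amplify an early error, and errors can create some spurious variant sites, but these mostly lengthen individual branches without grouping the wrong plants. To hide clonality, noise would have to approach the differences between founders, which would take unusually poor, low-complexity libraries.

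I also consider the opposite error, missing an allele carried on one chromosome of four. The chance of seeing no copies is about 3% at 12 reads and 0.3% at 20, somewhat higher with duplicates. The permissive threshold actually helps here, because a stricter one would discard more true heterozygotes.

Together these suggest, roughly, mismatches at 2–5% of sites within a clone. Euclidean distance scales approximately with the square root of the mismatch count, so within-circle distances could be about a quarter to a half of between-circle distances.

I therefore expect 15 clear clusters of three, each matching a circle, with within-circle distances above zero but well separated from the larger between-circle distances. The clusters should join high in the dendrogram with little meaningful structure among them, apart from possible grouping by ploidy. Errors will lengthen the tips, but clonality should remain evident.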